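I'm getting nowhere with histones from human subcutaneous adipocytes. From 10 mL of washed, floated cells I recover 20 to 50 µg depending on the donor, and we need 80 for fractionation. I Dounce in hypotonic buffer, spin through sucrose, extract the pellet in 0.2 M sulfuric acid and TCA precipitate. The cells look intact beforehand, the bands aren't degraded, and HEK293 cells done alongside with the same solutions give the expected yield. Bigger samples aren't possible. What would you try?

I'd skip nuclear isolation and extract whole cells in acid, which may double your yield. Nuclei readily stay trapped in lipid, a loss your HEK293 control wouldn't reveal.

Drain the cells, add 0.33 M sulfuric acid (try one packed cell volume) and give five Dounce strokes. Spin at 250 × g for 10 minutes and remove the oil. Resuspend the pellet in its supernatant, rotate for 2 hours at 4 °C, then spin cold at 100,000 × g for an hour. Precipitate the supernatant overnight on ice with 25% TCA, wash with cold acetone, and dissolve the film on the tube wall as well as the pellet.

Most nonbasic proteins are insoluble in acid, but allow for roughly a third being nonhistone. Check recovery by blotting equal cell equivalents of cells and extract for H3. If it's poor, extract twice.

You may also be near the ceiling. At 0.5 to 1 nL per adipocyte, 10 mL holds at most 10 to 20 million cells, or roughly 60 to 120 µg of histone. Histone mass roughly equals DNA mass, so measure starting DNA with a fluorescent assay. Below about 100 µg, reaching 80 µg of histone is unlikely. Scale down the fractionation, analyse unfractionated histones, or pool donors if your design allows.

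If you specifically need nuclei, homogenise in several volumes of buffer with 0.1 to 0.2% NP-40, briefly at room temperature to keep the fat fluid. Spin at 1,000 × g for 10 minutes, re-extract the fat and pool the pellets. Track DNA through the fractions, and skip the sucrose if nuclei collect at its interface.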